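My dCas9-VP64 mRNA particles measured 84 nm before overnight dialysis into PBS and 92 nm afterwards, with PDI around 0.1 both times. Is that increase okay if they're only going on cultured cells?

Yes, that's fine for cultured cells. A rise from 84 to 92 nm is normal during dialysis, as the particles rearrange and fuse a little when the ethanol leaves and the pH rises. A PDI holding at 0.1 argues against meaningful aggregation.

Go ahead, and dose by encapsulated RNA measured after dialysis, since volume and recovery can change. RiboGreen with and without Triton gives you both concentration and encapsulation, ideally above 80%. Keep the particles at 4°C, use them within about a week, and avoid vortexing them or freezing them in plain PBS.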